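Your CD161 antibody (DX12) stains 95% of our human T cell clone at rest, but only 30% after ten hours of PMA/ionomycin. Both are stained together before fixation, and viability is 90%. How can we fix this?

Add DX12 after permeabilization. PMA/ionomycin lowers surface CD161, apparently through internalization, so staining before fixation undercounts positive cells. The viability and shared staining argue against death or a reagent problem.

In one experiment, I would try these fixes:

1. Fix and permeabilize (DX12 works with a Foxp3 buffer set), block Fc receptors, then stain CD161 with any cytokine antibodies in permeabilization buffer for 30 minutes at 4°C. Compare both staining orders: resting cells should roughly agree, while stimulated cells should move toward 95%, though recovery may be partial. Report this as surface plus intracellular CD161.
2. Reduce the stimulus. Sample at 0, 2, 4 and 6 hours, comparing your current PMA dose with 5 to 10 ng/mL, plus 0.5 to 1 µg/mL ionomycin. Four hours with brefeldin A is usually enough for IFN-γ, TNF and IL-17.
3. Label before stimulating. Stain with DX12 for 20 minutes, wash, stimulate, then restain with the same conjugate. Internalized antibody often remains fluorescent. Include a well without prelabeling, because CD161 ligation can alter cytokine output.

Compare median fluorescence as well as percentages, with an identically processed, stimulated fluorescence-minus-one control, because a modest shift can push much of a clone below the gate.

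If you need ten hours and recovery stays poor, try plate-bound anti-CD3 at 1 to 5 µg/mL with anti-CD28, although this can also lower CD161. And if CD161 is only there to identify the cells, report the 95% at rest and gate on all live cells after stimulation.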